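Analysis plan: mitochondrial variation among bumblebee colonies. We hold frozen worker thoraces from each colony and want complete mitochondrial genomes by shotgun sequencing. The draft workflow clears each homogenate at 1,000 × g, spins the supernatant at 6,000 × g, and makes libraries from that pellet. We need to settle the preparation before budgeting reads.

Calling that pellet mitochondrial could badly overestimate coverage. In moth thorax, much nuclear DNA survives 1,000 × g, leaving the 6,000 × g pellet no richer in mitochondrial DNA than whole tissue, and possibly poorer. We will therefore keep the intermediate supernatant and collect mitochondria from it at 13,000 × g. Because bees may differ, we will first try intermediate spins of 2,000, 4,000, 6,000 and 8,000 × g, comparing both pellets with homogenate by qPCR. We will adopt the force giving the highest final mitochondrial-to-nuclear ratio with enough DNA for a library.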